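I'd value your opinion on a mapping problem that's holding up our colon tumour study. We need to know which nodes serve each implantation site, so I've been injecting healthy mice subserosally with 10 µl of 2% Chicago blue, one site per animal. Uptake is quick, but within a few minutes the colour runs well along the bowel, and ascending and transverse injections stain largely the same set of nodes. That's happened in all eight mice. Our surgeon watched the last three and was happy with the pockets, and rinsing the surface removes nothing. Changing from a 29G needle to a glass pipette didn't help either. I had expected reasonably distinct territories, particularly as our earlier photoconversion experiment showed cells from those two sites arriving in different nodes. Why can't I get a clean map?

My best bet is the tracer. At 10 µl of 2%, Chicago blue spreads readily along the bowel, lymphatics and nodes, so even a perfect pocket can flood neighbouring territories. Evans blue does the same. That fits colour that won't rinse off and is unchanged by a finer needle. Photoconversion marks cells in place, so it would preserve distinctions that your dye blurs.

I'd switch to black Chinese calligraphy ink, such as AMI, for terminal mapping. It stays local and reaches the node within seconds. Don't substitute India ink or graphite, which can sit in the subserosa without visibly draining. Brands may differ, so pilot yours as supplied in the ileum, looking for a compact deposit and a dark node within a minute. If good pockets don't drain, change the ink.

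Keep your 29G and 10 µl. Film from the start under the stereoscope, follow the vessel leaving the site, and score the first node to fill. Later colour can simply be onward flow along the chain. Try two or three mice per site, recording the distance from the caecum and how far the ink spreads. Expect the ascending colon to drain to the large node nearest the caecum, and the transverse to a smaller colonic node.

While you wait for ink, try 0.5 to 1 µl of blue by glass pipette over about 30 seconds, pausing before withdrawal. Another option is fixable fluorescent dextran of 500 to 2,000 kDa. The most informative version uses a different colour at each site in the same mouse, with colours swapped between animals, which removes anatomical variation from the comparison.

If both deposits stay compact and still reach the same first node, the overlap is probably real. Adjacent colonic segments can share nodes, and fluid needn't distribute exactly as migrating cells do. Check that your sites and node names match those in the photoconversion experiment, then report each node's share of the signal. For a study of immune priming, I'd give photoconversion more weight and use it as the fallback.

Before committing the main cohort, confirm the map in a few tumour-bearing mice, since tumours can redirect drainage. Check your implantation volume too, because a large inoculum could also spread.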